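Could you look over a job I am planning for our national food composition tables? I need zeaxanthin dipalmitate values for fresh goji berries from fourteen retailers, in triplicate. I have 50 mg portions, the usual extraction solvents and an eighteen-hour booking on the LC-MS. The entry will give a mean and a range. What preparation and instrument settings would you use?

The setting that matters most is the autosampler temperature, which should be 20 °C. Refrigeration sounds prudent for carotenoids, but at 10 °C goji extracts give approximately ten percent less signal for this ester with each passing hour. Your published mean would be too low, and your range would partly reflect vial order. At 20 °C that decline does not occur.

Here is a workable preparation:

1. Extract each portion in ethanol:hexane containing 0.2% w/v butylated hydroxytoluene, then in hexane containing 0.1%. The antioxidant appears to make the pigments more stable.
2. Dry the extract and take it up in 300 µL of methyl tert-butyl ether plus 600 µL of ethanol, which gives a strong ester response.
3. Dilute an aliquot tenfold in that same mixture and inject it too, in case the original saturates the detector.
4. Use amber vials to limit light exposure.

You can count on acceptable stability for about a day. Dissolve the extracts just before your booking, and confirm that the tray reads 20 °C before loading them.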